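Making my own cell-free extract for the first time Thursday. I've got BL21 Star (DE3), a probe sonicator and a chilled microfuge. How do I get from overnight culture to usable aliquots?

Grow to mid-log, wash, sonicate cold, spin and freeze. On Wednesday, start an LB overnight and prepare 1 litre of 2xYTPG, sterilising the glucose separately. Also chill some S30 buffer (10 mM Tris acetate pH 8.2, 14 mM magnesium acetate, 60 mM potassium acetate), adding 2 mM DTT on the day.

On Thursday, inoculate to OD600 0.05 to 0.1, split between two 2 litre baffled flasks, and shake at 37°C and 220 rpm. For T7 templates, add 1 mM IPTG at OD 0.6 to make the polymerase. Harvest near OD 3, usually after three to five hours, at 5,000 g for 10 minutes at 4°C. You'll need to borrow a larger centrifuge for this, or scale down to 50 ml and pellet repeatedly in 2 ml tubes. Wash three times in cold S30, drain well and weigh. If time is short, pellets keep at −80°C.

Resuspend in 1 ml of buffer per gram of cells. Sonicate 1.4 ml portions in ice water with a 3 mm tip at about 50% amplitude, 10 seconds on and 10 off, to roughly 600 to 800 J. Without an energy readout, start with 90 to 120 seconds of total on time. The suspension should turn darker and more translucent. Keep the tip submerged, because foam and heat ruin extract. Sonicators vary, so try half and one and a half times that dose on separate tubes.

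Add a further 3 mM DTT, spin at 12,000 g for 10 minutes at 4°C, and take the supernatant, respinning if cloudy. For T7 expression in this strain you can skip dialysis and, at the right sonication dose, runoff (an hour at 37°C, then a second spin). At around double the dose, extract loses activity and runoff can restore some of it, so if you overshoot or can't judge the dose, give half the supernatant a runoff and compare. Flash freeze 50 µl single-use aliquots and store at −80°C. Expect several millilitres per litre, at around 30 to 50 mg/ml protein.

Test an aliquot at 30% of reaction volume with a GFP plasmid at 30°C, titrating magnesium glutamate from 4 to 16 mM. Several hundred µg/ml is a good first result.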